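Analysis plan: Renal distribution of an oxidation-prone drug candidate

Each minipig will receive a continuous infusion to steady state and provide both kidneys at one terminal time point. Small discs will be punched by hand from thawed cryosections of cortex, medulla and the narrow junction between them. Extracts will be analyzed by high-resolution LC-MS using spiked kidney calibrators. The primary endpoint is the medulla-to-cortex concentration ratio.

An unadjusted ratio could point in the wrong direction. Cortex and medulla may lose different proportions of drug while sections are thawed and punched, or release it unequally. Neither spiked calibrators nor an internal standard introduced at extraction would register this.

Each animal's second kidney will therefore supply bulk cortex and medulla for prompt, cold homogenization. For each tissue, we will average ln(disc concentration / homogenate concentration) across animals and exponentiate to obtain relative recovery, f. The endpoint will be the disc-based ratio multiplied by f(cortex) / f(medulla). An animal-level bootstrap of the entire calculation will provide its interval.

The size of any loss is unknown for this procedure, so stability will be tested in both matrices, and values will stay unscaled if discs and homogenates agree. The junction has no bulk counterpart. It will take the medullary factor by assumption, with the cortical factor used in a sensitivity analysis.

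The report will display both sample types before and after correction, flag scaled numbers, and acknowledge that bulk pieces and discs differ anatomically. Without usable recovery evidence, no regional ranking will be claimed.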